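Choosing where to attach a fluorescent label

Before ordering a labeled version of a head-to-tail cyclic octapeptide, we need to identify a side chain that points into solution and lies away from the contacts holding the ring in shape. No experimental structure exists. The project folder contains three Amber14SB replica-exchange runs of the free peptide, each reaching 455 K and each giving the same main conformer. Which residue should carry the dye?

1. Establish the fold before ranking sites. Identical protocols can all stall where escape needs a joint flip of adjacent ψ angles, leaving the wrong side chains exposed.
2. Inspect the ψ histories and rerun with only the temperature ceiling raised, high enough for repeated crossings. Loss of the conformer at 300 K suggests it was a trap.
3. Run Amber96 and Amber14SB in generalized Born solvent, each by replica exchange (eight 1 μs replicas) and simulated tempering (10 μs, 300–500 K). This variety matters most, since artifacts tend to change with protocol while the native fold returns.
4. Remove the first 10% and merge equally many 300 K frames per protocol, so none outvotes the others.
5. Align the backbones, retain coordinate principal components explaining 80% of the variance, and cluster with HDBSCAN. The largest cluster is the working fold, although its share is not an equilibrium probability.
6. Choose a side chain that stays exposed and makes few internal contacts throughout that cluster, since one frame can mislead.
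7. Compare NMR spectra before and after labeling. The dye may alter the fold, and this prediction approach has little support beyond rigid, unbound rings.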